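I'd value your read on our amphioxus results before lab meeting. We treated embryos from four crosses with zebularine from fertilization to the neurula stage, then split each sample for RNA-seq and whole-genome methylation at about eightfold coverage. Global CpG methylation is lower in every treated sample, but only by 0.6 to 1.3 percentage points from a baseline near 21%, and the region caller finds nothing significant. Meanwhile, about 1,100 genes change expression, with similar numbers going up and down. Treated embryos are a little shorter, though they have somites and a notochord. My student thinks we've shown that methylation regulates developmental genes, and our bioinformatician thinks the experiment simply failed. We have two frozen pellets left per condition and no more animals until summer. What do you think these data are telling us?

My best bet is that zebularine slightly demethylated these embryos, and that many of the expression changes reflect drug stress or a slight developmental delay. You haven't shown that methylation regulates developmental genes, but the experiment is still informative. The drop is consistent across crosses and amounts to 3 to 6% of existing methylation, and a small loss may be all zebularine achieves in marine invertebrate embryos. It traps methyltransferases on DNA, causing scattered loss that would escape a region caller at eightfold coverage. The trapping also stresses cells, and the drug disturbs pyrimidine metabolism, so it can change expression without much demethylation.

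Before lab meeting, check conversion efficiency in each library, since small differences could produce a shift this size. Then pool CpGs across each methylated gene body and compare treatments, pairing by cross. The key plot is methylation loss against expression change, accounting for baseline methylation and expression. If responsive genes were unmethylated to begin with, as many developmental regulators are, an indirect effect is likelier. Similar loss in responsive and other genes is less decisive, since scattered demethylation would give that too.

Next, place your samples on a published amphioxus developmental time course. If treated embryos look younger, delay could explain both their length and much of the gene list. Enrichment for DNA damage, apoptosis or nucleotide metabolism genes would point to toxicity.

Keep the pellets frozen until that is done. If convincing candidates emerge, use one per condition for deep bisulfite amplicon sequencing of 10 to 20 loci. Otherwise, mass spectrometry for 5mC would give an independent check, though two pellets may not resolve so small a drop.

In summer, run dose series of zebularine and the non-nucleoside DNMT1 inhibitor GSK-3484862 side by side, with knockdown as the fallback. GSK may remove much more methylation with less toxicity, but needs testing in amphioxus. Confirm the loss before sequencing, use its size and variability to set the number of crosses, and include controls matched for both stage and age. For now, I'd present this as a clear transcriptional response to zebularine, with slight apparent demethylation and no established link between them.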